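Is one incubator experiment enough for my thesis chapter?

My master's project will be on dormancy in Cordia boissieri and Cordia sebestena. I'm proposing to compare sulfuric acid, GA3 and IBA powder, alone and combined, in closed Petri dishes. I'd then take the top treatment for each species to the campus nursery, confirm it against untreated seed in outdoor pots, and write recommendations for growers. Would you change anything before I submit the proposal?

Take the full three-part combination to the nursery too, however badly it does in dishes. In C. boissieri, GA3 alone leads in dishes and adding acid or IBA lowers germination, yet in outdoor pots you should expect about half the seed to emerge with all three and only a tenth with GA3. Advancing only the winner would hide that from you. The evidence reaches no further than one collection, place and season, so let each of your species answer for itself.

For each lot, start untreated, GA3, acid-plus-GA3 and full-combination groups, about 70 seeds apiece, in both dishes and pots. Start them together so that storage time is equal.

For C. boissieri, use 95% sulfuric acid for 120 minutes, then neutralize with lime, wash and dry. Follow with 100 mg/L GA3 for 24 hours, dry again and coat with 3% IBA powder. Keep the pots in full sun, water on alternate days and score for at least two months.

Recommend to growers the simplest treatment that matches the best emergence in pots.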